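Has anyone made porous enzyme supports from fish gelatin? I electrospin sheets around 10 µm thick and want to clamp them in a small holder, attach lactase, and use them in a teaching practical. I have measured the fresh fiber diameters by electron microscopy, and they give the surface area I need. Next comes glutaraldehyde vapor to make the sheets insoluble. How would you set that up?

Your surface area is at risk, because water in the vapor can merge gelatin fibers, while gentler crosslinking sacrifices durability. Build each sheet on a polyvinylpyrrolidone (PVP) fiber mat about 175 µm deep. Treat them together in a closed container over 25% glutaraldehyde, starting with 90 minutes in a hood. The PVP apparently acts as a moisture sink, forming a film without engulfing the gelatin. Fit the holder before wetting, then dissolve the backing. I cannot promise this transfers to your gelatin, so remeasure diameters, including an unbacked sheet.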